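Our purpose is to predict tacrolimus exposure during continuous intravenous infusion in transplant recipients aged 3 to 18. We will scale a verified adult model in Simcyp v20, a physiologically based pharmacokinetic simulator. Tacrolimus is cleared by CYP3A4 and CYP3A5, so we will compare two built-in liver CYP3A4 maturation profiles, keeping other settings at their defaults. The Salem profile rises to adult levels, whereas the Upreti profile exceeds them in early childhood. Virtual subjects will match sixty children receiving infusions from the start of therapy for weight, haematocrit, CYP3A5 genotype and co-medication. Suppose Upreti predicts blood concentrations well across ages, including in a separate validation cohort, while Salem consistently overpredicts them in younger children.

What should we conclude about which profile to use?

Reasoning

Overpredicted concentrations during an infusion mean that the model either clears too little drug or assumes more goes in than really does. At steady state, concentration is infusion rate divided by clearance, with no gut absorption involved. Upreti gives young children more CYP3A4, so it corrects the error in the expected direction. But could it be covering for some other mismatch between the real and virtual children?

Red cell binding is my first thought. Tacrolimus sits mostly in erythrocytes, so anaemia raises whole-blood clearance and would make a model with healthy blood overpredict. Haematocrit is matched, though, which removes most of that concern. Matching likewise deals with an excess of CYP3A5 expressers or interacting drugs among the youngest patients.

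What about drug lost in the line? Tacrolimus sorbs to PVC, and slow infusions in small children could lose a larger fraction. That is why non-PVC sets are standard for this drug, and nothing here suggests otherwise. Losses would also tend to shrink as the tubing equilibrated, so they would be an awkward explanation for a consistent error.

Could the default liver size or CYP3A5 maturation be wrong instead? Clearance depends on liver mass multiplied by the summed enzyme activity per gram, so a shortfall in one term can be offset by an excess in another. Blood concentrations alone cannot fully separate them. Does that matter for this purpose? It would if the aim were to measure CYP3A4 abundance or predict oral dosing. Here the aim is intravenous exposure in the same age range, which depends on getting total clearance right. A chance fit to sixty children is also unlikely, because the agreement holds across ages and in a separate cohort.

I would use the Upreti profile, and I am fairly confident in that choice. It has passed an independent test of the very prediction it is needed for, so go ahead as planned for continuous infusions in recipients aged 3 to 18.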